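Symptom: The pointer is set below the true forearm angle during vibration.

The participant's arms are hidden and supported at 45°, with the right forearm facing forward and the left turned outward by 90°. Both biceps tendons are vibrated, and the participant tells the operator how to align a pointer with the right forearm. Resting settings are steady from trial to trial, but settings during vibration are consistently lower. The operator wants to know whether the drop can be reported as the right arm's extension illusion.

Assessment: Vibration of the opposite biceps is a concern when the forearms lie parallel in front of the body. It then trims the judged arm's illusion by roughly a fifth, probably because the brain compares the two spindle signals. Here the left forearm is turned outward by 90°, a posture in which that influence largely disappears. The ordinary reading is right, and no correction or additional posture condition is needed.

Cause: Vibration increases firing from the biceps spindles. The brain interprets this as a longer muscle and hence a straighter elbow, so the pointer is set lower.

Action: Continue with the standard measurement.

1. Leave the supports where they are, and keep the arms still and out of sight.
2. At the test angle, ask for a three-second flexor contraction of both arms at 30–50% effort, followed by relaxation. This gives every trial the same spindle history.
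3. Record a pointer setting without vibration.
4. Apply 70–80 Hz at about 1 mm for 30 seconds, and record a second setting while the vibrators are running.
5. Rest until the unvibrated setting returns to its usual value. Much of the illusion can persist 30 seconds after switch-off, but the steady resting values here indicate that the present intervals are adequate.
6. Collect at least three trials per participant.
7. Express settings in degrees above horizontal, and subtract each vibrated setting from its own baseline. A positive value means perceived extension. Use the baseline judgement for this subtraction, because people can misjudge the true angle even at rest.
8. Average the trials for each participant, then give the group mean and its confidence interval.

Reporting: Describe the result as the right arm's extension illusion. State the vibration settings, which tendons were stimulated and how both arms were placed, so that others can reproduce the measurement.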